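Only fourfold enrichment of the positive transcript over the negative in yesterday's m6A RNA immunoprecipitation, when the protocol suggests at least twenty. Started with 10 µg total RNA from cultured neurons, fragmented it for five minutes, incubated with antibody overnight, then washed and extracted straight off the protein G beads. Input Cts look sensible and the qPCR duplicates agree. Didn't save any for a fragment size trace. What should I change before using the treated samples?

My first change would be the washes and elution, because extracting straight off the beads also recovers nonspecifically stuck RNA. Wash twice each in IP buffer (10 mM Tris pH 7.5, 150 mM NaCl, 0.1% NP-40), low salt (50 mM) and high salt (500 mM), moving to a fresh tube for the last wash. Then elute with about 6.7 mM free m6A nucleotide for an hour at 4 °C and clean up.

Fragment size is the next suspect. Long fragments can link your negative region to a distant m6A, while very short ones lose the amplicon. Run a two, five and eight minute time course on spare RNA, stop with EDTA, and aim for 100 to 200 nucleotides. Any leftover fragmented input will show yesterday's size.

Also check that the positive amplicon sits on a peak known in neurons, since methylation varies between cell types. Methylated and unmodified spike-in RNAs will separate a poor control choice from a poor IP.

Do one pilot on untreated RNA with those spikes and an IgG control, comparing both elutions, and calculate percent input for each target. You can do that with yesterday's Cts now. A negative well above roughly 0.1 to 0.5% suggests background, whereas a low negative with weak positive recovery points to fragmentation or antibody, so try about 5 µg from another lot. Hold the treated samples until the pilot passes.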